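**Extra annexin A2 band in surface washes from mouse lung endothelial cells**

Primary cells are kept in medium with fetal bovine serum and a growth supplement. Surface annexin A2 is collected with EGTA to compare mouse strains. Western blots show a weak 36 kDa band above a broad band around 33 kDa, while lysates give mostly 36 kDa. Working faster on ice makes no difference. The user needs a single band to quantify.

**Likely cause:** Two proteases may be clipping the protein during culture. One is plasmin. The other is a chymotrypsin-like activity that probably comes with the serum and can be the main contributor. Their fragments are almost the same size, and inhibiting either leaves the other free to cut. Measuring only the 36 kDa band then underestimates the surface pool.

**Remedy:** Block both while the cells are in medium.

1. To examine newly displayed protein, strip cells with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Keep an unstripped set too, since plasmin's contribution is more visible after stripping.
2. Add the usual medium containing **both 30 µM chymostatin and 0.66 µM α2-antiplasmin**, and incubate for up to 24 hours. Add chymostatin fresh because it is short-lived in water.
3. Include untreated wells and wells with each inhibitor alone in both sets.
4. Elute with EGTA, separate the 30–36 kDa region well and probe with a C-terminal antibody that recognizes the mouse protein. Load lysate of stripped cells to mark full length.
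5. Inspect position and sharpness as well as intensity. A fragment that narrows or moves suggests a remaining protease, and chymostatin alone may leave a band near 31 kDa. Accept the treatment when signal below 36 kDa is very faint.
6. Test the serum and supplement with a chromogenic chymotrypsin substrate. Do not dismiss low activity, since even 2% serum appears to matter.
7. Clear the spent medium at 2,000×g for 5 minutes, spin the supernatant at 17,000×g for 30 minutes and blot the pellet. Plasmin inhibition can increase release of membrane-bound annexin A2, which could affect the strain comparison.

**Caution:** This advice rests on qualitative blots from one endothelial line, and the chymotrypsin-like enzyme is unidentified. Use the single-inhibitor wells to check your mouse cells, and repeat them with each serum lot.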